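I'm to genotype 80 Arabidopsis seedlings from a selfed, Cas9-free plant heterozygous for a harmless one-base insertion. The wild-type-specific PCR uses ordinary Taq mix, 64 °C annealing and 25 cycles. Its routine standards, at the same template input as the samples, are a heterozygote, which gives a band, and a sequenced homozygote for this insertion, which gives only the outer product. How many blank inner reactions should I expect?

I'm relying on one base to silence a reaction, and slight impairments often leave activity that can be magnified. A supposedly disabled enzyme can still halt yeast growth when overproduced, probably through leftover catalysis. The equivalent here would be Taq extending a mismatched primer at 1.5 mM MgCl₂, making homozygotes look like carriers. Labs differ on whether heat alone prevents that, so a new assay needs temperature and magnesium checked on known mutants.

But the leftover priming has to reach a visible level, and my homozygous standard shows that it doesn't, with this very allele, input and program. That fits with 62–65 °C and 16–30 cycles being enough at some plant loci. I'll use the ordinary mix as written and expect about twenty blanks.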